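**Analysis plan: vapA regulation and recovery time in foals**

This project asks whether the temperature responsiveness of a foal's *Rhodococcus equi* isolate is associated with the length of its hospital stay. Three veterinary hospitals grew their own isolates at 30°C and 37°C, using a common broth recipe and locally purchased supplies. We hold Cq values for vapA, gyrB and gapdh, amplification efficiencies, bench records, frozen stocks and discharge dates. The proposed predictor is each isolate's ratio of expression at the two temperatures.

First, establish which vessel and lot produced every 30°C culture and starter. Certain plastics elevate baseline vapA by tens of times, inconsistently between lots, so purchasing differences could masquerade as weakly responsive isolates. Reference genes will not remove this induction, and adjusting for hospital will miss lot changes within a site.

1. Retain ratios from glass cultures. Retain those from plastic only if several tubes of that lot agree with glass at 30°C within replicate variation, under equal fill and shaking.
2. Remeasure all other isolates, including undocumented ones, entirely in glass. Use three independent cultures per temperature, with matched harvest phase and verified pH. Apply no blanket correction factor.
3. Calculate each gene's Q as A^(baseline Cq − sample Cq), where A is its amplification factor and the baseline is that isolate's accepted 30°C culture. Divide Q(vapA) by √[Q(gyrB) × Q(gapdh)].
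4. Model time to discharge against the log2 ratio, adjusting for hospital.

Because the vessel effect is documented in few strains, report original and repeated ratios together, and rerun the model using glass-grown cultures alone.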